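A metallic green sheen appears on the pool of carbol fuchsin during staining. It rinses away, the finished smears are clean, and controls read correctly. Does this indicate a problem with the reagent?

No, the sheen is normal. Solid basic fuchsin is metallic green, and as solvent evaporates from the pool, especially with heating, a thin film of concentrated dye forms on the surface and reflects that colour. With clean smears and correct controls, you can keep using the reagent.

Keep the slides well flooded so the stain doesn't dry onto them. If crystals or red deposit ever appear on finished smears, filter the stain before use.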